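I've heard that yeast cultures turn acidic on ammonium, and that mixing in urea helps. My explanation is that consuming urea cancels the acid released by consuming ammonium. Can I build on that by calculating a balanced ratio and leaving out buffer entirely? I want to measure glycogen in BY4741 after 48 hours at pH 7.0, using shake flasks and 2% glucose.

Ordinary ammonium sulfate medium ends up near pH 3.5, and holding it at 7 with even 35 mM citrate-phosphate causes a long lag. Your explanation for urea's benefit is likely, but it isn't established, so don't calculate the buffer away. What does work is 2.5 g/L of each nitrogen source together with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, adjusted to 7.0 and filter-sterilized. Cells grow normally, although pH can still slip by half a unit. Base your plan on that recipe, buffer included, and take a pH reading with each glycogen sample.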